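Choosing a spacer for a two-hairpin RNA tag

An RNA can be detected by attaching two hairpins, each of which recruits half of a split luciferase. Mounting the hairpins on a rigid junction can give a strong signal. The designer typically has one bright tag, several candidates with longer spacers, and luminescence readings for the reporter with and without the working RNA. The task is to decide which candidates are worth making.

Begin by converting added nucleotides into added base pairs. Fold each complete tag and count the new pairs between the hairpins relative to the bright reference. A self-pairing spacer gives about half as many pairs as nucleotides. Lengths already stated in pairs need no conversion.

Multiply the pair count by 33 degrees for rotation and by 0.28 nm for extension. Using the nucleotide count doubles both estimates and can reverse the ranking.

Judge rotation first. Roughly 8 to 12 added nucleotides approach a half turn, which can extinguish the signal despite flexible protein linkers. Roughly 18 to 22 approach a full turn, where the greater distance merely weakens it. Unstructured spacers should show no such cycle.

Because these estimates derive from a single scaffold family, locate the trough and rebound with a series spanning at least 20 added nucleotides. Use low-affinity SmBiT and report fold change over reporter without RNA. Titrate the RNA and compare matched amounts, since an excess distributes the halves onto separate molecules. Try both hairpin orders before altering stems or linkers, and rescreen nearby spacers after any change of reporter.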